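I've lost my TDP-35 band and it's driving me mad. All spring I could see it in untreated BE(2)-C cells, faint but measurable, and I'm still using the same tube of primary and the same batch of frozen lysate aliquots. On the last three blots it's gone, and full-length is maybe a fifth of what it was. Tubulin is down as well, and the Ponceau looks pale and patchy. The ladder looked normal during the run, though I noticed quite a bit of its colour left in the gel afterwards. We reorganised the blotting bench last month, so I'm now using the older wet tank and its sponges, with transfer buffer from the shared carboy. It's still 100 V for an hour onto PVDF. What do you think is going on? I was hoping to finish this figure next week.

This is almost certainly poor transfer, given the patchy Ponceau and ladder left in the gel. Your faintest band just disappeared first.

- Flattened sponges are likeliest. Replace them or add filter paper until the cassette is snug, and roll out bubbles.
- The shared buffer may be wrong. Make fresh 25 mM Tris, 192 mM glycine and 20% methanol, use it cold, and remember to wet the PVDF in methanol.
- The old tank may have bad contacts. Check the electrodes and compare the current with your spring runs.

Fix the sponges and buffer together, then test with expendable lysate, checking Ponceau and Coomassie-staining the gel. If transfer is still poor, borrow the original tank. Your aliquots are probably fine, so next week looks realistic.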